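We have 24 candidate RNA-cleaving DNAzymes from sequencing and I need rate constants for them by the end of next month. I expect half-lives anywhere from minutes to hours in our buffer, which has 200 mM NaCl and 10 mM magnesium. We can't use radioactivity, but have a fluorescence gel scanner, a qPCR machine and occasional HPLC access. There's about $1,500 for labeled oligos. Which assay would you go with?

I'd use a single-turnover gel assay with one fluorescently labeled substrate and 24 unlabeled DNAzymes. It covers minutes to hours comfortably and shows that the product is the right size. Assuming your candidates share a substrate, buy it HPLC-purified with a 5' FAM or Cy5, usually for a few hundred dollars. Order the enzymes desalted, with their binding arms intact. If they were selected in cis, test two or three first, since some lose activity when separated from the substrate.

Mix substrate and enzyme for final concentrations of 50 nM and 1 µM in 50 µL of your buffer without magnesium. Heat to 90 °C for a minute, cool to your selection temperature over 15 minutes, take a zero sample, and start with 10 mM magnesium. Quench 5 µL samples in 10 µL of formamide containing 25 mM EDTA. Heat, run on 15 to 20% urea PAGE, and scan. Use Orange G for tracking, since the blue dyes can interfere with imaging.

Screen everything at 5 minutes, 30 minutes, 2 hours and overnight, including a no-enzyme control. Then run triplicates with about eight points spanning a fifth of a half-life to five half-lives. Fit the fraction cleaved to a single exponential with a free plateau, since 70 to 90% completion is common. Repeat a few at triple the enzyme concentration, where an unchanged rate confirms saturation. Expect roughly 50 mini-gels, or two to three weeks. Run long incubations under a heated lid to limit evaporation, and include one reference candidate each day.

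For candidates that only work in cis, ligate the labeled substrate on using a splint and T4 DNA ligase, gel-purify, and run the same assay. Load these straight from five minutes at 90 °C and look for the small cleaved fragment, since intact guanine-rich strands can refold in carried-over salt and run like the long product. A fluorophore and quencher substrate in the qPCR machine is better if you later screen many conditions, but it costs more and the labels can alter rates. I'd save the HPLC for checking substrate purity.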